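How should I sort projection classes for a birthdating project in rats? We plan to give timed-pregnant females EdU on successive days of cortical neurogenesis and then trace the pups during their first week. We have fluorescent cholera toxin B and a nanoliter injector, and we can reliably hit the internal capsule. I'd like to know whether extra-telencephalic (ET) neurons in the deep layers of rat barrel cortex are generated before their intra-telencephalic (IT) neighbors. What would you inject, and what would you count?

Most people would start with a small capsule injection and call the labeled neurons ET and the rest IT. In newborn mouse barrel cortex, however, that injection misses essentially the entire E12.5-born cohort, and so does callosal tracing. Those cells become IT with no evidence, which could make IT production seem to start first. This is known mainly from C57BL/6J mice, so in rats it is a reason to check.

I would identify IT cells with a callosal fill. It is workable in mice, although it hasn't been shown to classify more accurately than exclusion. Here is the mouse recipe, whose ages, coordinates and volumes you'll need to adapt.

1. Give each dam one intraperitoneal EdU pulse at 50 mg/kg, spanning E12.5 to at least E14.5 across litters (plug morning is E0.5). Rat cortex develops later, so shift the window while keeping its earliest neurons covered.
2. At P5, put 0.5% cholera toxin B into the callosum, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Spread 460 nl per site through depths of 1.05–1.35 mm, no faster than 9.2 nl per second. In pilot pups, confirm after two hours that it stays in the tract.
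3. Put 27.6 nl of another color into the opposite capsule or peduncle, and analyze that hemisphere.
4. Collect at P10 and discard poor fills. In mice, a good one labels most upper-layer and layer 5A neurons and about 30% of layers 5B and 6, with almost no double labeling.
5. For each tracer and layer, divide traced EdU-positive neurons per section at each pulse date by the sum over dates.

Should your answer hinge on untraced cells, stain for NeuN, TLE4 and CTIP2. Neurons mostly carrying the last two are presumptive ET, and thalamic tracing is worth trying for confirmation.

Pilot this with your earliest rat cohort, take birth order from traced neurons only, and list the others as unclassified.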